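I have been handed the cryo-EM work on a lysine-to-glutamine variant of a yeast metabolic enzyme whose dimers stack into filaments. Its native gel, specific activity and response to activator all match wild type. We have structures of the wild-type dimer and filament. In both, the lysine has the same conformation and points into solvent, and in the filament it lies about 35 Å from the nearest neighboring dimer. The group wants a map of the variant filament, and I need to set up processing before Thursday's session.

Do I have any reason to depart from our helical workflow? I would if the substitution touched the contacts that build the filament. Such a variant can give normal bands, turnover and activation, yet freeze almost entirely as free dimers, because dimers may function alone and gel bands do not establish long filaments. In that case, especially with a lowered melting temperature, I would start by blob-picking dimers.

So the deciding question is where this lysine sits. I need to count indirect involvement too, meaning residues that reorient on assembly or support backbone contacts. This one keeps its conformation, faces solvent and is 35 Å from the next dimer. It is not an interface residue by any of those definitions, so I will plan for filaments as usual.

I will freeze under our wild-type conditions and look over the first micrographs, as I always do. Then I will trace filaments, extract overlapping segments and run reference-free classification. The wild-type rise and twist will be my starting values, and I will refine both against the new data.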